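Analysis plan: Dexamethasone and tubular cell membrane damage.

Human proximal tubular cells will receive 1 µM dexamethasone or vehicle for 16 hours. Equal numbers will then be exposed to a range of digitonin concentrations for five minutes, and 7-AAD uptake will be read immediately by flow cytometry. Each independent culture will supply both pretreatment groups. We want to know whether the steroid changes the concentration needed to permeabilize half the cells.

The choice of endpoint depends on how the cells are injured. With slow ferroptosis inducers such as erastin, dexamethasone can increase death early and reduce it later, probably because glutathione depletion competes with ferritin induction and a fall in labile iron. Such experiments need the direction of effect estimated at successive times.

Our challenge is five minutes of digitonin, a detergent that opens membranes directly by binding cholesterol. This injury does not depend on glutathione running out or on iron-driven lipid peroxidation. We will therefore use the standard single-endpoint analysis.

For each culture and pretreatment, we will fit a four-parameter logistic curve to the 7-AAD-positive fraction against log digitonin concentration. Wells without detergent will show baseline damage, and we will check that the highest concentrations reach a plateau. We will compare log EC50 values with a paired t test, treating the independent culture as the unit of replication. The steroid-to-vehicle EC50 ratio will be reported with its 95% confidence interval, with values above 1 indicating greater resistance to digitonin.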